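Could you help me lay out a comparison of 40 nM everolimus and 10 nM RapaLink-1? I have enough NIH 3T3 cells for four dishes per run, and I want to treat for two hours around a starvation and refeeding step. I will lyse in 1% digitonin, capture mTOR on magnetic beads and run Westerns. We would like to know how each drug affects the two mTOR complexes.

Assign your dishes to starved, refed vehicle, refed everolimus and refed RapaLink-1. Starve for 12 hours, adding drug for the last hour and keeping it present through one hour of refeeding. Save some of each lysate before adding beads.

Expect both drugs to bring down less Raptor and less Rictor than refed vehicle, with AKT S473 phosphorylation preserved. It is tempting to use Rictor as proof of equal pull-down, but you would then reject good samples or scale away part of the Raptor effect.

Probe eluates and inputs for mTOR, Raptor and Rictor. For each partner, calculate (partner / precipitated mTOR) with drug, divided by the same quantity with refed vehicle. Should mTOR drop in step with its partners, look into bead capture and extraction. Use the starved dish to tell a fall below baseline from a blocked refeeding response, since refeeding alone adds about 30% to Rictor recovery.

Finally, probe those inputs for phospho-S6 and phospho-AKT S473. Present the pull-down ratios as recoverable association, and base your comparison of signaling on the phospho-blots.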